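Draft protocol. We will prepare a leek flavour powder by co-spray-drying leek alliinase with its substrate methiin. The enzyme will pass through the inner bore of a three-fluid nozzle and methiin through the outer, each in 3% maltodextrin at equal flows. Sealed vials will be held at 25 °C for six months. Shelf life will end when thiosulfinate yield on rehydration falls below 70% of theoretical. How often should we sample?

Comments. The schedule depends on the starting yield, and the reactants have a chance to meet before storage begins. During drying, a small solute probably diffuses toward the last pocket of water, at the droplet's centre. A large catalyst delivered there stays active longer than one caught in the hardening shell.

This draft sends the enzyme to that pocket, where it may consume methiin. The powder could then start near your cutoff, and a manufacturing loss would be reported as poor shelf life. Garlic alliinase fed inside alliin yields over 20% less than when fed outside it, because early conversion evidently outweighs any shelter. For leek this is only a suspicion, since a slower reaction or a more fragile enzyme could change the outcome.

1. Make methiin inside and enzyme outside the default, with the outlet no hotter than 50 °C.
2. Dry one batch as drafted, and prepare a matching blend of separately dried components.
3. Assay all three after complete conversion. If fresh enzyme cannot rescue a low sample, treat its substrate as already lost.
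4. Store the better co-dried powder, and sample at the start, at one week and then monthly.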